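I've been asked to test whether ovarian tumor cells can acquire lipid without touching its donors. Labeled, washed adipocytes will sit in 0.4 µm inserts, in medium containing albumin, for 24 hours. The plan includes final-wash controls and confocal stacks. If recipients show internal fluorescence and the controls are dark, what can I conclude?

There's a partition between source and target, and restricted passage can hide real activity. Antibiotics can seem inactive against bacteria inside implanted catheter pieces, probably because tissue plugs keep the drug out. With neutrophil donors, these inserts can likewise miss transfer, possibly by retaining large vesicles or droplets.

That failure needs the lipid to depend on carriers that can't cross. Adipocytes release abundant fatty acids, which ride on albumin and fit through easily. Holding material back also couldn't create a positive result.

I'll run the inserts as planned. Internal signal with clean controls will mean that contact is unnecessary and that at least some of the lipid travels in a small form.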